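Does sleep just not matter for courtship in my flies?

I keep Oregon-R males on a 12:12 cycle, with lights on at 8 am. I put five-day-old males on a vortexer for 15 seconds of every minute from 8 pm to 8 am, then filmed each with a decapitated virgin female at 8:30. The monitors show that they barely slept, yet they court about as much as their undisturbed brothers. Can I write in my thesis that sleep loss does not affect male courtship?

Shaking for one night and testing at dawn is the usual design, but it tends to leave courtship roughly intact, so it cannot support that claim. Calling lights-on ZT0, you used ZT12-ZT0. Moving those 12 hours to ZT16-ZT4 reduces courtship, and 16 hours impairs it severely. Here is what I would do.

1. Change the schedule, which matters most. For a strong deficit, shake for 15 seconds per minute from 8 pm until noon (ZT12-ZT4). For the full picture, also run ZT8-ZT0, ZT16-ZT4 and your original window, with undisturbed controls at both end times.

2. Begin a 10-minute assay about 30 minutes after the vortexer stops. Around 24 males per group is a reasonable start.

3. Separate sleep loss from mechanical stress. Total shaking is window length times the fraction of time spent shaking, so 16 hours at 15 seconds per minute gives four hours. Give another group the same total at 30 seconds per minute from 4 am until noon. If they court much more than the 16-hour males, prolonged sleep loss is implicated. Keep the end time the same, because flies shaken the previous day can recover overnight.

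4. Measure rebound sleep in parallel males, against the same clock hours before deprivation. Lost minutes alone do not show high sleep need. Expect rebound after the 16-hour window and little or none after the eight-hour one, and use both loss and rebound to calibrate your vortexer.

5. Track walking. The 16-hour males will probably be slower, but they should still move.

For now, write that you detected no deficit after ZT12-ZT0 deprivation. A later window also means a later test, so you cannot say which of those matters, and masking by dawn arousal remains an untested idea. The evidence on schedules is limited to one strain in small chambers with decapitated females, so pilot it with your stock.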